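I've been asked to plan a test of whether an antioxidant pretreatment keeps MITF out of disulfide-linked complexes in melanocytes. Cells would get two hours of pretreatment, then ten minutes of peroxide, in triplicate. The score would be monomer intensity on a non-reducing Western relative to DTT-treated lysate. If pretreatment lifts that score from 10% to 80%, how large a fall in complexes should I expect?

Seventy percentage points is tempting, but that assumes equal recognition in groups designed to differ in chemical modification. A probe misses whatever it can't reach, and the more heavily covered group looks more depleted. RNA on the DNA fibres of Pseudomonas biofilms is like this: it seems absent until partial digestion of the DNA lets probes in.

My most covered group would be the cells given peroxide alone, where a reversible modification probably keeps antibody off the monomer. An antioxidant could raise the score just by preventing that, and I'd credit it with blocking complexes that never formed.

So I expect a smaller fall, and can't calculate it from this score. Even with the band nearly gone and fully recoverable by DTT, most MITF can still be running as monomer.

I'll put both groups on diagonal gels. That means blocking thiols before lysis, separating without reductant, and then reducing the cut-out lanes in 500 mM DTT at 65 °C for 15 minutes before a second gel and blot. Calling the diagonal monomer spot D and the spots released from complexes C, I'll compare C/(C + D) between groups as a semiquantitative measure of protection.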